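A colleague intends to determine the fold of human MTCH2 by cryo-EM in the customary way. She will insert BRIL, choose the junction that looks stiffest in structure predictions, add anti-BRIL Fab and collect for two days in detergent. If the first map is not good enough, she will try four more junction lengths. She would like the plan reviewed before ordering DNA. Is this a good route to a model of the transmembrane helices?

Tuning a BRIL junction is standard practice, but in MTCH2 even a carefully designed fusion resolves BRIL while leaving the target too smeared to model, probably because the two move relative to each other. Borrowing an epitope from the related protein UCP1 yields buildable maps at about 3–4 Å. She should drop the junction series, swap MTCH2 residues 203–222 for UCP1 residues 198–218, and include L199V, A200Y and T226A. She should then bind NabFab-adapted nanobody pMb65, enlarge it with NabFab and an anti-Fab nanobody, and spend her two days on that complex.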